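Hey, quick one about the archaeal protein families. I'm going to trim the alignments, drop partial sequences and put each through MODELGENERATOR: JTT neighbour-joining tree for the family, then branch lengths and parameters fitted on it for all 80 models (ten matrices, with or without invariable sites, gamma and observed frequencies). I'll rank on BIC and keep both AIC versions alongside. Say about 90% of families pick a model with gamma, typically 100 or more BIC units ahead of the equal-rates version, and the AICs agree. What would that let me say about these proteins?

Let's put a size on that margin first. Gamma adds one parameter, which costs about 6 BIC units for a 300-column alignment. A lead of 100 therefore means a gain of roughly 53 log-likelihood units. The AICs use the same likelihoods and usually penalise less, so their agreement is expected and adds little independent support.

Could the neighbour-joining tree have produced the gain? A wrong topology forces extra changes at some sites, which can resemble rate variation. But we refit branch lengths for each model, and the errors in a reasonable tree mostly involve short, poorly supported branches. That could swap two closely ranked matrices, but it is very unlikely to create margins this large across most families.

What about the alignments? Misaligned columns look like fast sites, but we have trimmed them and dropped fragments. Trimming also removes some truly fast sites, which tends to weaken the preference for gamma. Residual errors would have to be pervasive to explain the result, whereas the mixture of buried, catalytic and exposed residues in ordinary proteins readily explains it.

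We should also ask whether gamma is just accommodating a block of unchanging sites. The invariable-sites models already test that. Where gamma wins overall, it has beaten the simple split into fixed sites and sites sharing one rate, although we need that particular BIC difference to say how decisively.

So we can say that substitution rates vary substantially among sites in most of these archaeal families, consistent with differing structural and functional constraints, and that their phylogenies should be built with models allowing for it. The fitted shape parameters will tell us how uneven the rates are. Gamma is the best approximation among those tested, without necessarily being the true distribution, and the remaining 10% may simply be too short or too conserved to reveal the variation.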